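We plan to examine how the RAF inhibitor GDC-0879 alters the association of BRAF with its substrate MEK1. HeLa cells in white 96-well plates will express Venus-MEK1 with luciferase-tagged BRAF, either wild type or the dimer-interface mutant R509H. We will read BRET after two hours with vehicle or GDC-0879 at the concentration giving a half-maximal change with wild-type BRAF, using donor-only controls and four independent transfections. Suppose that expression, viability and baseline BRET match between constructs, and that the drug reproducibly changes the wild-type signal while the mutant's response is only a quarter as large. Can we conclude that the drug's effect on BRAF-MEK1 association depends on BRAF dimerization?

The drug must enter the cells, bind BRAF and alter the BRAF-MEK1 complex before any change in light is recorded. Entry should be the same for both constructs in the same cell line. Matched expression, viability and baseline BRET argue against scarce protein, dying cells or a mutant unable to bind MEK1, while donor-only controls account for luciferase bleed-through. With four independent transfections, the smaller response can be taken as real.

None of these controls establishes how much drug is bound. GDC-0879 favors the αC-helix-in conformation of the kinase, which dimerization also stabilizes. Because binding and dimerization are coupled, R509H could lower the drug's apparent affinity even though the residue lies outside the ATP pocket. The chosen concentration is half-maximal for wild type, where the response is especially sensitive to such a shift.

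For a simple binding curve, the fractional response is C/(C + EC50). Wild type gives 0.5, and the mutant's quarter-sized response is 0.125 of the wild-type maximum. This could arise from an unchanged EC50 and a fourfold smaller maximum, meaning that bound drug needs an intact interface to exert its full effect. It could equally arise from an unchanged maximum and a sevenfold higher EC50, since 1/(1 + 7) is 0.125. In that case, drug-bound mutant alters its association with MEK1 perfectly well, and there is simply less of it. A sevenfold shift is plausible for a conformation-selective inhibitor competing with cellular ATP.

Full concentration-response curves for both constructs, taken to their plateaus, would separate these cases. A lower mutant plateau would support a requirement for the dimer interface, whereas the same plateau reached at higher concentration would indicate an effect on potency.

As it stands, there is a substantial risk of mistaking weaker drug binding for a requirement for dimerization. The result shows that R509H reduces the response at this concentration, and the stronger conclusion should wait for the curves.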